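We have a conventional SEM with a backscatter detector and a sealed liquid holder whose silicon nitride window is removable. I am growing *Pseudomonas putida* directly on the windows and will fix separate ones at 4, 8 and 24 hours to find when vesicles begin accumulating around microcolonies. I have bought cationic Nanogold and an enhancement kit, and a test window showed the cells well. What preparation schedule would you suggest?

Follow the gold on every window with osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead, a modified NCMIR membrane stain. Your holder, like an atmospheric SEM, relies on heavy metal for contrast through a film. Surface gold reveals cells but probably loads too little onto vesicles, so accumulation could appear late or never.

Allow two days per batch. Stain the windows outside the holder in a fume hood, after checking that their mounts tolerate the reagents. Use room temperature except in step 8. After steps 2, 3 and 5–9, wash in distilled water, initially three times for three minutes.

1. Fix each sample in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4) for 30 minutes, then rinse.
2. Cover with 6 µM cationic 1.4 nm Nanogold for 20 minutes.
3. Run the gold enhancement for 10 minutes.
4. Exchange into 0.15 M cacodylate with 2 mM calcium chloride (pH 7.4).
5. Add 2% osmium tetroxide and 1.5% potassium ferricyanide in the same buffer for 20 minutes.
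6. Change to filtered 1% thiocarbohydrazide for 20 minutes.
7. Return to 2% osmium tetroxide, now in water, for 30 minutes.
8. Store in 2% aqueous uranyl acetate at 4 °C overnight.
9. Expose to 0.4% lead citrate for 2 minutes.
10. Seal in about 10 mg/mL glucose, a radical scavenger, and start at 30 kV and up to about 20,000×.

The recipe has only qualitative support from one species in atmospheric SEM. Test it in your holder on purified vesicles, with and without counterstain, before calling an early sample negative. Process a medium-only window for precipitates, and look for budding by negative-stain TEM.

Plot vesicles both per cell and per 100 µm². Expect to see at most roughly 2–3 µm beyond the film. A curve of total release needs separate supernatant measurements.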